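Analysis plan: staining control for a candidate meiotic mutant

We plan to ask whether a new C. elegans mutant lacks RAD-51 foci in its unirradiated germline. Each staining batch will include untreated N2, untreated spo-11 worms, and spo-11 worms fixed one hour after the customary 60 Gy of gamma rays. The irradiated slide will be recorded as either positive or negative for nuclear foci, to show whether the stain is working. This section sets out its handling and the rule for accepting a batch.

The control will receive the customary 60 Gy, with no preliminary dose series.

Dose selection needs more care when an experiment requires a particular number or placement of foci. In wild-type mid-pachytene nuclei, one hour after 10 to 30 Gy, foci rise by about 0.7 per Gy, roughly a third of the predicted break yield. Results vary between laboratories, so such experiments should check the yield locally. They should also use no more than 30 Gy if foci must keep their bias toward chromosome arms.

Our irradiated slide is scored only as positive or negative. At 60 Gy, spo-11 mid-pachytene nuclei have plentiful foci, as wild-type nuclei do, and neither their exact number nor their position can change that score.

The procedure will be as follows.

1. We will pick all groups as L4 larvae on the same day, selecting homozygotes from any balanced strains.

2. After 22 to 24 hours, we will give half of the spo-11 worms 60 Gy and leave the rest untreated.

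3. One hour later, we will dissect and fix all groups, then stain them with the same antibody mixture.

4. We will image mid-pachytene in each group with identical settings.

5. A scorer unaware of the slide identities will record whether distinct RAD-51 foci are present on the chromatin.

6. A batch will pass if irradiated spo-11 and untreated N2 are positive and untreated spo-11 is essentially blank. A failed batch will be repeated with fresh worms before the candidate is interpreted.

The report will give the dose and state whether the control stained, without converting that result into a number of breaks. We will proceed at 60 Gy and score the candidate mutant in every batch that passes.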